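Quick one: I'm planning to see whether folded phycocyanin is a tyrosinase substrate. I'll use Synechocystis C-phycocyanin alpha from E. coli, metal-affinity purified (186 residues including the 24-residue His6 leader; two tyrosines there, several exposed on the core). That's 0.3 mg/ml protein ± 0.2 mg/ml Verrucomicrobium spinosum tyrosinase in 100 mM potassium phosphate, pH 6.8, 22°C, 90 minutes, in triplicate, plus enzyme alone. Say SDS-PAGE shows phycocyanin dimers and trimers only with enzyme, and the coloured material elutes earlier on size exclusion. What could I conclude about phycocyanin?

Let's put up the amounts. At about 20 kDa, we have 15 µM phycocyanin, carrying 30 µM leader tyrosines, against roughly 4 to 5 µM enzyme. Dissolved oxygen, around 250 µM, is ample to start crosslinking. Each enzyme needs to process only about seven tyrosines in 90 minutes to oxidise every leader completely.

Now we set the two kinds of site side by side. Tyrosinase must fit a phenol into a recessed copper centre. A tyrosine on a flexible leader can enter readily, whereas one on a folded helix may be solvent-exposed yet out of reach. Even at a rough rate of one turnover per minute, the leaders could be consumed within ten minutes. Two tyrosines per chain, with histidines and other nucleophiles available to attack the quinones, are enough for dimers and trimers. The tag could thus explain the entire result while the core tyrosines remain untouched.

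Do our controls separate these routes? They show that the products require both proteins, but every phycocyanin molecule carries the leader. Earlier elution of the colour places the chromophore in larger species, exactly as we would see with folded cores joined through their tails.

We could conclude that tyrosinase crosslinks this tagged construct, quite probably through its leader, but not that folded phycocyanin itself is a substrate. To decide that, we should repeat with the leader removed or both its tyrosines changed to phenylalanine, checking folding by absorbance and fluorescence. Persistent crosslinking would then implicate the core.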